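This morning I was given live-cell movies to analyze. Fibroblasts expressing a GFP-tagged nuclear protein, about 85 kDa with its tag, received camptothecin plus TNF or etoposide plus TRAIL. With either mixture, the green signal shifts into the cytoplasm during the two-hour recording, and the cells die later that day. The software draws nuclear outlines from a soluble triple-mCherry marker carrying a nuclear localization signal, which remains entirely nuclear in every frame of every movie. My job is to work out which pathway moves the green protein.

The usual approach is to pursue whatever the effective treatments share, and its weakness is that dying cells can release nuclear proteins indiscriminately, which looks just like regulation. That worry applies whenever other soluble proteins might be leaving along with the target. Here the outlining marker answers it. Three mCherry units come to roughly 80 kDa, close to my protein, and the marker is not anchored as a histone or lamin would be. It stays nuclear in the same cells, under both mixtures, while the green signal moves. These nuclei are not generally leaking during the recording, so I'll go ahead as usual.

First I'll subtract background and obtain the integrated green intensities in the cytoplasm, C, and nucleus, N. I'll plot C/(C+N) over time for each mixture and judge the rise against variation among untreated replicates. I'll confirm by fractionating the endogenous protein within the same two hours, since a tag can alter behavior.

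Next I'll give each of the four ingredients alone. Both mixtures contain a DNA-damaging drug and a death receptor ligand, so there are two obvious candidates. If camptothecin and etoposide each suffice, I'll try inhibitors of the damage kinases ATM and ATR. If the ligands suffice, I'll start with receptor signaling. Either way, I'll check the inhibitor result by knocking down the implicated component, and I'll test both mixtures before saying that they use one mechanism. The red channel will be recorded in all these runs anyway.

Whether the movement matters for death is a further question. For that I'll deplete the protein, measure killing under each mixture, and try to reverse any effect with a version confined to the cytoplasm.

My report can describe early release that is selective relative to the soluble marker under both treatments. I'll set up the single-agent plate tomorrow.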